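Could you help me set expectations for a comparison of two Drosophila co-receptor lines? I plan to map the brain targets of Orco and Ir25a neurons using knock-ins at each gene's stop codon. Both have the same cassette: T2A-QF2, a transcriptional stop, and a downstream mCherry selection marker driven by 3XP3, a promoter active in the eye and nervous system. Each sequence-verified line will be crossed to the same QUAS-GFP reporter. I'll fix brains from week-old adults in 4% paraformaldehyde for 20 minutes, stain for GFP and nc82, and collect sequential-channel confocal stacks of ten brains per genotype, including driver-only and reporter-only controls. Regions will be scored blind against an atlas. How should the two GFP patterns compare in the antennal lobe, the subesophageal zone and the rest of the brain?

My first question is what differs between these lines besides co-receptor expression. The reporter and cassette are shared, but the loci are not, so I can't simply assume that an effect of 3XP3 would cancel. It could act as an enhancer on one gene's promoter more than the other's, and neither single-component control would expose the resulting GFP.

How plausible is that? The marker has its own transcription unit downstream of QF2 and the transcriptional stop, while QF2 is translated from the co-receptor message. Ordinary marker activity therefore makes mCherry alone, which sequential imaging should separate from GFP. To redraw the map, 3XP3 would have to activate the upstream gene substantially in new cells. I think that unlikely to dominate, and it would most plausibly appear in the visual system or other mCherry-positive cells, rather than as sensory axons ending in particular glomeruli. Only such a finding would prompt me to remove the marker.

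I also wonder about unequal driver strength. Binary amplification makes weak expression visible, and faint terminals may fall below threshold. That could move a few borderline glomeruli and makes brightness a poor measure of receptor abundance, but it shouldn't change the regional pattern.

I would expect both lines to label the antennal lobe extensively. Orco should fill most olfactory glomeruli, those served by antennal and maxillary palp Or neurons. Ir25a should label the coeloconic targets and posterior thermosensory and hygrosensory glomeruli, and also overlap with many Orco glomeruli at varying intensity. The clearest difference should be in the subesophageal zone, with strong Ir25a labelling from taste neurons and little Orco signal beyond passing palp axons. Elsewhere, both should be largely dark, apart from sparse fibres and any background seen in the reporter-only brains. The mushroom body and lateral horn should not fill, because the reporter doesn't cross synapses.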